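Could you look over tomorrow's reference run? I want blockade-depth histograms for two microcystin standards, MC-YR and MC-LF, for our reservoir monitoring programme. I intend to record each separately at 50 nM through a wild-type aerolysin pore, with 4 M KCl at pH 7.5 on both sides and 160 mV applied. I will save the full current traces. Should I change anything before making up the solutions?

Your concentrations are suitable. Loading becomes a problem in this system with MC-LY or MC-LW at 50 nM, or with MC-LR at 2 µM. Those conditions give blockades with two levels, which are hard to assign and often do not return to open current. Had you chosen MC-LY or MC-LW, I would have asked you to stay at or below 25 nM.

You are running MC-YR and MC-LF, however, and both work at 50 nM. Each contains an aromatic residue, but that alone is no reason to use less.

Keep your voltage too. MC-LF is hydrophobic, and at 100 mV its events are too long and infrequent for a reliable histogram. At 160 mV, you can distinguish it from MC-YR by depth.

Record the open-pore current, add the standard and look over the raw trace as you normally would. Then build each histogram from the blockade depths. If clean events accumulate slowly, try a longer recording. Go ahead with both standards at 50 nM and 160 mV.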